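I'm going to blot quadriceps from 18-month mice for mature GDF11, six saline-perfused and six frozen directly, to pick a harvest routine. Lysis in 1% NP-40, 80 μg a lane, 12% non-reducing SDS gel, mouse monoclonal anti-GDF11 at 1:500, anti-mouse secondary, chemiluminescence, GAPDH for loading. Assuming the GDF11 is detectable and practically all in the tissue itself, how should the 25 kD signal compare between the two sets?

The main thing to consider is that you are using a mouse primary on mouse tissue. Ordinary indirect blotting assumes the sample contains nothing the secondary recognises, which is largely true of cultured cells. Old mouse muscle contains immunoglobulin, and perfusion removes the intravascular share. Since light chains run at about 25 kD, they could make the directly frozen samples look richer in GDF11.

That requires light chains to be released from the heavy chains, however, and your gel is non-reducing. Their disulfide bonds should stay intact, leaving IgG at about 150 kD, near the top of a 12% gel, while the mature GDF11 dimer runs at about 25 kD. Free light chains and those released during heating should be only a small fraction of the immunoglobulin. They could matter if the GDF11 band were barely detectable, but I wouldn't expect them to dominate a clear band. A secondary-only strip would check this cheaply. Keep DTT and mercaptoethanol out of the samples and neighbouring lanes.

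Perfusion also changes what makes up your 80 μg, because it removes albumin and haemoglobin. Quadriceps holds little blood, so this is roughly a few percent of the extracted protein, perhaps up to a tenth. Muscle is so rich in GAPDH that red cells contribute very little to that signal, and normalising to it should correct the dilution, provided the exposure isn't saturated.

With practically all the GDF11 in the tissue, I would expect the 25 kD signal to be about the same in both sets, with a perfused-to-unperfused ratio near one after normalisation. The visible difference should be a stronger high-molecular-weight IgG band in the directly frozen samples. If that is what you see, choose direct freezing, which is quicker and easier to keep consistent.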